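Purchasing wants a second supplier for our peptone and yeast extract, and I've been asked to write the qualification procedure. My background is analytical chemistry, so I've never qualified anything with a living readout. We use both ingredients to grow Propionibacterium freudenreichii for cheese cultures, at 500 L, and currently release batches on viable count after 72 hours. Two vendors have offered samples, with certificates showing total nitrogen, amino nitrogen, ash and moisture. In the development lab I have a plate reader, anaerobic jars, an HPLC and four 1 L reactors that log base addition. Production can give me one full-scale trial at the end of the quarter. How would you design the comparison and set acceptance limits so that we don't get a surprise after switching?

Compare the candidates against your current supplier's lot-to-lot variation in growth, since certificates miss the vitamins, peptides and trace metals that matter.

1. Request three independent lots per ingredient from all three suppliers.
2. Screen each substitution separately, then together, in anaerobic jars at 30 °C, using one frozen inoculum bank. Include half-strength ingredients to expose deficiencies.
3. Run finalists in triplicate reactors with production sterilisation and a control every round. Measure viable counts at 48 and 72 hours, and follow substrate, propionate and acetate throughout. Base addition tracks growth on sugar, but poorly on lactate. If a lot's production rate levels off early with substrate remaining, it may be short of a trace metal, so retest with iron and cobalt added separately.
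4. Set limits beforehand. I'd start with the 90% confidence interval for the count difference within ±0.2 log, and propionate rate within 10%, checked against historical scatter.
5. Trial the winner at 500 L, including storage survival and cheese performance.

Afterwards, require change notification and growth-test incoming lots against a retained reference.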